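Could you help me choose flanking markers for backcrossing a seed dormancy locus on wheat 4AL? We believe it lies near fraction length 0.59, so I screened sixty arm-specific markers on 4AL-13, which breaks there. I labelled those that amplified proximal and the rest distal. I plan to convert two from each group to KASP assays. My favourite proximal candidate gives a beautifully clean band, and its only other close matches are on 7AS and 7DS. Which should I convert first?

Those matches to 7AS and 7DS stand out. Distal 4AL carries a segment translocated from 7BS, so your favourite probably belongs near the tip. It could still amplify from 4AL-13 because that line retains a subtelomeric fragment that banding missed. Your two supposed flanks could then lie on the same side of the locus.

Settle the positions before ordering assays.

1. Run the candidates on the whole 4AL deletion series, including a line broken just beyond 0.59, with euploid, nullisomic and telosomic controls. Repeating 4AL-13 alone would reproduce any misplacement.
2. Order the lines to minimize cases where a larger deletion keeps a marker that a smaller one lacks. Let this override published fraction lengths.
3. Accept a marker as proximal only when 4AL-13 and every less deleted line carry it. Accept it as distal when 4AL-13 lacks it and the series agrees.
4. Place markers present in 4AL-13 but missing from less deleted lines using those other lines. Retest lone exceptions and bin shared ones separately.
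5. Check the assembly, and confirm on a genetic map that your candidates bracket the locus.

Then convert the closest polymorphic markers on each side.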